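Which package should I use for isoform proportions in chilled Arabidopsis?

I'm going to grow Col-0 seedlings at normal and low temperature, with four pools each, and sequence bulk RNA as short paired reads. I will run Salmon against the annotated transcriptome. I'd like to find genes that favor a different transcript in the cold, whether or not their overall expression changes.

Most people would feed one count table to several packages and compare the hits. That can add false discoveries, because the right input depends on the test.

Reads compatible with several isoforms make transcript counts extra variable. Run Salmon with 100 Gibbs resamples, import with catchSalmon, and compute `catch$counts / catch$annotation$Overdispersion`. Then filter, normalize, and run glmQLFit and diffSplice in edgeR 4.6.0 or later, with limma 3.64.0 or later. In simulated mouse data, this pipeline ranks best and controls the false discovery rate (FDR). How much it owes to division is an open question.

In that same setting, division controls DEXSeq's FDR for genes, although its transcript tests remain too liberal. It worsens satuRn's rankings, so give satuRn raw estimates. Skip DRIMSeq, which has excessive FDR either way.

Expect something similar in uniform seedlings, but check, since findings vary between labs. Simulate several read sets with known switches and unchanged genes, matching your annotation, variability and replication, and test both inputs. Stay with edgeR on divided counts unless it fails on FDR or another valid option is clearly more powerful.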